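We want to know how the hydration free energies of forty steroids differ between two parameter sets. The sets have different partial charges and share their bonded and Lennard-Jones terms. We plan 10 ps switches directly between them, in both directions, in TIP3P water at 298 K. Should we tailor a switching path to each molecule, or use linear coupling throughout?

Large molecules and picosecond switches make me ask whether anything has to rearrange abruptly. If so, it tends to happen late, and the delay is paid for in dissipated work.

Growing a steroid from nothing would be such a case, because water lingers inside it until forced out. There I would combine soft-core interactions with enveloping distribution sampling, using a negative smoothness parameter scaled to the range of the energy gap, and an offset moving between the gap's end-state means. That opens the cavity earlier.

But your two states have the same Lennard-Jones terms, so the cavity is there from the start. The water mostly has to reorient around altered charges, and a tailored path offers little for that. Use linear coupling throughout, and apply the Bennett acceptance ratio to the work values as usual.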